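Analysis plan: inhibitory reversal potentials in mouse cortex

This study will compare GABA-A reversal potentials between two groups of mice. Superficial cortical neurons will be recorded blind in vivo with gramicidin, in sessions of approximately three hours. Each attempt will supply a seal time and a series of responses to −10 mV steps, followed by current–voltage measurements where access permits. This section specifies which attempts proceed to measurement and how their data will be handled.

Usable patches perforate within roughly 10 minutes when gramicidin is prepared at 80 μg/mL in 37 °C solution immediately before use, as it will be here. Patches remaining above 100 MΩ reportedly do not become usable later. A conventional 30–60 minute window would therefore consume 20–50 unproductive minutes per failed attempt.

Series resistance (Rs) will be logged every 30–60 seconds from gigaseal. Measurement will begin at a plateau below 100 MΩ. Attempts above that value at 10 minutes will be terminated, regardless of gradual improvement. Rapid perforation will not be grounds for exclusion, but an abrupt, sustained shift of the reversal potential toward 0 mV will be treated as rupture. Recordings will be uncompensated and corrected offline as Vm = Vcommand − 0.9 × I × Rs.

Because the time limit lacks controlled validation, all initial Rs trajectories will be plotted for both groups. Widespread failure will prompt remaking the solution. If successes concentrate near 10 minutes, several slow patches will be observed longer, and the limit revised only if they yield acceptable data.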